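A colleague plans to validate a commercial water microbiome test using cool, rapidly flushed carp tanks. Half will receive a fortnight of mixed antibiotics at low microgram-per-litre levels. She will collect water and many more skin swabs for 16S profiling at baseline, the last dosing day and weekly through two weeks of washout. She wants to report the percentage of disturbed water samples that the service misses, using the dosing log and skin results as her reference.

The usual validation counts every negative call from a dosed tank as a miss, which can penalise the service for reading the water correctly. Within a week of washout, such water is hard to distinguish from controls.

Skin stays detectably different for at least two weeks, but cannot vouch for the water. Flushing may clear the water's signal sooner, or both communities may partly recover, with the remainder visible only in the more heavily sampled one. Either reading fits, so she should compare them at equal sample numbers.

With at least four tanks per group, she should compare treated-to-control Bray–Curtis distances with control-to-control distances on each date, at equal read depth. She should also check affected taxa, since Sphaerotilus can stay low well into washout. A sensible first scheme calls water "recovering" if excess divergence or depletion remains, and otherwise "no detectable disturbance", with rules fixed on tanks outside the validation set.

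Her headline miss rate should use confirmed end-of-exposure water, with washout calls reported separately.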